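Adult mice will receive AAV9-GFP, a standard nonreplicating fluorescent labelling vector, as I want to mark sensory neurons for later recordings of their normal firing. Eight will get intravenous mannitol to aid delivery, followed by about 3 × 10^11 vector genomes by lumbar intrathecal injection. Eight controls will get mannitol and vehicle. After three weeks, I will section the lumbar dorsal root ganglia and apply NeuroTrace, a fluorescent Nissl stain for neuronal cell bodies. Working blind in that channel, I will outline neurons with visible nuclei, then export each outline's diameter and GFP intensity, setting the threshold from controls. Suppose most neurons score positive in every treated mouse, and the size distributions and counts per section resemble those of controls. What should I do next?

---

Each exported value comes from a cell body that was recognisable in the Nissl channel. A threshold set on controls handles autofluorescence, and outlining without seeing GFP avoids favouring bright cells. Requiring a visible nucleus somewhat favours large neurons, but does so in both groups. Widespread positivity would therefore be good evidence that delivery worked.

Extensive neuronal loss is also unlikely if counts and diameters resemble controls. Counts per section are coarse, though, and could miss a minority of cells. This matters because NeuroTrace binds mainly ribosomal RNA, whose staining disperses and fades in injured neurons, while their nuclei often move aside. The most affected cells could thus go unoutlined, and their GFP would never enter the data.

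The larger leap is from surviving at a normal size to firing normally. Dorsal root ganglia are heavily exposed after intrathecal AAV9, and strong transgene expression can stress sensory neurons even though the vector does not replicate. A dose of 3 × 10^11 genomes is substantial for a mouse, and labelling most neurons suggests that some carry many copies. Stressed sensory neurons can change their ion channels and become spontaneously active without dying or shrinking. Choosing bright cells for recording would then select those most at risk. Mannitol and puncture are matched in the controls, so they are lesser concerns, but no planned measurement tests excitability.

The result would establish efficient labelling while leaving a real, though far from certain, risk of altered firing. The next step should be a small validation before the main recordings. First, stain spare sections for the injury marker ATF3, including GFP-bright cells with weak Nissl staining, and compare with controls. Second, compare resting potential, current threshold and spontaneous firing in labelled neurons and size-matched neurons from vehicle mice, at the intended recording time and with the mouse as the unit. Keep this dose if both comparisons are reassuring, and lower it if injury or altered firing tracks GFP brightness.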